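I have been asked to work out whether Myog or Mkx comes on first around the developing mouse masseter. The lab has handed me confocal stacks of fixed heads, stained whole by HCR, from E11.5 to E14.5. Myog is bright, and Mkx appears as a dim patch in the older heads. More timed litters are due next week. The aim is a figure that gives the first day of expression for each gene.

These images arise when probes and hairpins enter a fixed head and build enough signal to see. In dense facial mesenchyme, faint early expression can go undetected, so Mkx could look second without being second. Neither extra probe nor a bright limb would validate a blank cheek.

I will freeze unfixed heads, cut serial sections, fix them on the slide, and run HCR for both genes beside no-probe controls, going younger until the sections are negative. Evidence for this bias is narrow, so I will check the supposedly negative stages myself.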